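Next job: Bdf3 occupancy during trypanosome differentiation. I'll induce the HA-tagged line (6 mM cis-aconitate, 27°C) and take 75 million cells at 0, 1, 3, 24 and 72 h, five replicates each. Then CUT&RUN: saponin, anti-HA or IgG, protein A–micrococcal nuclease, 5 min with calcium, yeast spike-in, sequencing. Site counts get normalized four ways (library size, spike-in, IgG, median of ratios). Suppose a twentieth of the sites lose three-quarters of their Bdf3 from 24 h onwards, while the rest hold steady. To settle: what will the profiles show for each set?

Let's start with what happens to the total signal. If the affected sites are of typical strength, we lose three-quarters of 5%, or 3.75%. Library-size normalization then lifts everything by about 4%, putting stable sites at 1.04 and affected sites at 0.26. We would need those sites to carry roughly a third or more of all reads to create a substantial false gain elsewhere. Median of ratios is anchored by the unchanged 95%, so it barely moves.

Next, we are comparing cells that replace their surface coat and alter their membranes, so saponin access and fragment recovery could vary with time. The yeast spike-in would not correct that, and sparse IgG counts can add noise. However, a recovery change should affect both sets together, and library size and median of ratios would cancel it. It would not single out a twentieth of the sites.

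So we should see the affected sites flat at 0, 1 and 3 h, then down to about a quarter at 24 and 72 h, a log2 change near −2, slightly shallower where background contributes. The remaining sites should stay essentially flat. All four normalizations should broadly agree, with spike-in and IgG probably the noisiest.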